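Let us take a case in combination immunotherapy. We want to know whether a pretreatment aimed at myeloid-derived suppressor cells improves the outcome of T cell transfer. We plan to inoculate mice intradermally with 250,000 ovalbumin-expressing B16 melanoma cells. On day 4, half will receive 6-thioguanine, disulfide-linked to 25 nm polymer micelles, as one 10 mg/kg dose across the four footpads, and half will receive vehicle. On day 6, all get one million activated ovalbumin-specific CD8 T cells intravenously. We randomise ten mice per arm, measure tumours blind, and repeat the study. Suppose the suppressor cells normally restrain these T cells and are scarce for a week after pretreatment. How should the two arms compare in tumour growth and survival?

If this study gave you a convincing but wrong answer, the likeliest route would be thioguanine acting on the melanoma itself. Both arms receive T cells, so the vehicle comparison cannot separate direct cytotoxicity from relief of suppression, and a repeat would reproduce either one.

To account for a substantial, lasting benefit, though, that single dose would have to kill most of the tumour. B16 doubles roughly every two to three days in vivo, so even killing half the cells would buy only about that long. Micelles of 25 nm injected into the footpads drain into lymphatics and are taken up largely by myeloid cells in the nodes, spleen and blood. Some drug may reach the tumour, but a day 4 deposit is tiny and poorly vascularised. A small direct contribution is plausible, while a dominant one is unlikely.

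The opposite failure would be residual drug harming the transferred T cells as they divide. Free thioguanine clears within hours, and after two days much of the conjugate should have been taken up or cleared. Exposure would have to remain high enough to cancel the benefit of losing the suppressor cells, which seems unlikely. Meanwhile, depletion lasts until about day 11, covering the first five days of T cell expansion and killing.

I would expect both arms to show some response to the transfer, with deeper regression or slower growth, later regrowth and longer survival in the pretreated mice. The gain will probably be days to a couple of weeks, as a rough estimate, and cures may be few because suppressor cells return and ovalbumin-loss variants can escape. Your design tests whether pretreatment improves the outcome as it stands. If you later want to claim that the benefit depends on the T cells, add drug and vehicle groups without transfer.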